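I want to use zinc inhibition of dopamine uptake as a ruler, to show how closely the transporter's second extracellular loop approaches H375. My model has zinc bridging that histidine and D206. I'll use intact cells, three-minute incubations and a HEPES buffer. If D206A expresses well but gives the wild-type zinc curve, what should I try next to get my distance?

Your ruler converts a functional change into a distance, and you'd be looking for such a change after removing one supposed anchor had made no difference. Other alterations may oblige, but whatever you insert can act by its own route, over an unknown range.

D206K and D206C can each raise the IC50 severalfold, though the position is probably far from zinc. Reading that as a bridge would pull your loop much too close. Results aren't uniform between labs, so test this before relying on either placement.

Don't take a distance from modest lysine or cysteine effects when alanine is silent. The bridge isn't ruled out, but your model is now in question. Measure the distances from D206 and D191 to zinc in available structures, then compare their mutants over submicromolar to millimolar zinc, with wild type and a mutant lacking an essential ligand. Anchor the loop only where those lines of evidence agree.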